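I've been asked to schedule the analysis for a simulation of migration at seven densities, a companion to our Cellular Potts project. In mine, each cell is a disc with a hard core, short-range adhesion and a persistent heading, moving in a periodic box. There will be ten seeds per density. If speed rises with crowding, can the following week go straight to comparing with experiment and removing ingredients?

Self-propelled objects getting faster among more obstacles make me ask whether they can cheat their way past. In a Potts model they can: a cell's pixels may separate and filter through a neighbour, probably inflating crowded speeds. There I'd reserve time for counting fragments and rerunning with connectivity enforced, which can reverse the curve.

But that route requires a cell made of separable parts. Each of mine is one disc with one position, so there is nothing to detach and nothing for a connectivity rule to forbid.

The ordinary schedule stands. I'll drop the equilibration period, calculate speed and persistence time for each seed, and compare both with experiment at matching densities. The rest of the week can go to removing adhesion and persistence in turn.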